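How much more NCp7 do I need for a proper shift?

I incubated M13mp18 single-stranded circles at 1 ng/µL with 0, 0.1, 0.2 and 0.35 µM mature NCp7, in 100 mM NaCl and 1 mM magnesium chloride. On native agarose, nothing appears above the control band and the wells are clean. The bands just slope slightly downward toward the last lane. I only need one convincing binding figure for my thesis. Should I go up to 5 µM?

Adding protein until DNA sticks in the well is nearly everyone's first move, but it would give you a picture of aggregation. Your downward slope is probably the binding you want. NCp7 pulls each floppy circle into a small particle, which passes through agarose more easily despite being heavier and less negatively charged.

Multiply your DNA concentration in ng/µL by three to get roughly 3 µM nucleotides. Your last lane thus has one protein per nine nucleotides, right where compaction peaks. At 5 µM you would be far beyond saturation, where particles fuse.

Repeat with finer steps up to about 0.8 µM, incubating for 30 minutes at 37 °C. Put free DNA on both sides to rule out a crooked run. Use a 25 cm, 1% gel in 0.5× TBE at 3 V/cm for 17–18 hours, and stain afterwards. Expect the band to advance progressively and then smear. Diluting both partners at a smearing ratio should favour the fast band again. Label that band as the complex, ideally with confirmation by atomic force microscopy.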